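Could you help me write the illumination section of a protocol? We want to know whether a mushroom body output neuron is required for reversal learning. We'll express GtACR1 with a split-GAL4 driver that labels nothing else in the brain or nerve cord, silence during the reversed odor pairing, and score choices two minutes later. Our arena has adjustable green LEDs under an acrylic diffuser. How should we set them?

The usual concern would be silencing other cells by accident, but your driver's clean expression covers that.

I'm more interested in the word "required", because you will be making a general claim about a component from whatever strength of interference you happen to choose. The strongest setting can speak for the weaker ones only if pushing harder never shrinks the response, and a system with feedback offers no such guarantee.

Here the push is green light, and the system is a recurrent learning circuit. Silencing an output neuron can alter reversal under dim light and show nothing at full brightness. The evidence covers very few cell types, and the cause is unknown, with membrane effects, network feedback and responses to light itself all possible. If your neuron behaves this way, turning the LEDs all the way up would lead you to dismiss a cell that matters.

Even a precise null at maximum is therefore inconclusive until you have gone lower. Start with 1, 5, 20 and 100 percent, holding pulse timing constant and lighting only the reversed pairing. Measure irradiance where the flies stand, since percentages won't transfer between diffusers. At every dose, run genetic controls, check walking, and calculate experimental minus control with a confidence interval. Correct for multiple comparisons and test the genotype-by-dose interaction. If an effect appears at just one end, extend the series, and repeat any effective dose in fresh flies. Reserve "not required" for a negligible effect throughout, with inhibition verified.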